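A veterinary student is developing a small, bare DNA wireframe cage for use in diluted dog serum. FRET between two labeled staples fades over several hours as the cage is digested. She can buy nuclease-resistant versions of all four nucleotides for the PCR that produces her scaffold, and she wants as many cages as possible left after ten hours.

**How much should she substitute?** She should make 15–20% of each nucleotide the α-thio form, keeping each total at 200 µM. This can roughly double ten-hour survival.

**Why not keep adding more while the PCR works?** Assembly gives out first. Folding is impaired at 35% and poor at 50%, leaving easily digested particles that additional staples should not be expected to repair.

**How can she confirm the choice?** The optimum is approximate and may shift in dog serum. She should try 0, 10, 15, 20 and 35% in one lot, judging by microscopy and FRET survival.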